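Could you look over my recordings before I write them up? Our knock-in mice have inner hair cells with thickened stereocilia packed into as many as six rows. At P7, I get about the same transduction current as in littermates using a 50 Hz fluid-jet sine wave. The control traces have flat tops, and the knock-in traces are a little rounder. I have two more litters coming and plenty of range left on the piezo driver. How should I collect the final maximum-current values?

Rounded peaks from a six-row bundle suggest that you have not reached its maximum. Such bundles can move poorly in the jet, so your knock-ins might have more current than the controls. Leave the spare driver range unused, because a stronger sine can pull the rows apart before it recruits them. Add an excitatory offset instead.

1. Build a sweep containing five cycles at 50 Hz, a 100 ms push toward the tallest row, and the same five cycles again. Allow several seconds between sweeps. These settings are only starting points.
2. Spend a few cells learning which drives separate rows and whether the second burst works better during the push or immediately afterward. Use one timing for all animals thereafter.
3. For each new cell, watch the bundle as you bring up the sine. Stop when the current levels off or you approach the damaging range, even if the peaks are still round.
4. Leave that amplitude alone and introduce the push at about a quarter of the sine's peak drive. Edge it upward until the second response grows no further, keeping the bundle together.
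5. Average the peak-to-peak current within each burst to get I1 and I2, and compute R = I2/I1. Report all three, and use the largest reproducible current as your estimate.
6. Run some pairs with no push. If you hold the offset, also check that the negative phase still shuts the channels.
7. End with a repeat of a weak stimulus, and throw out anything recorded after splitting or persistent current loss.

If R exceeds one in knock-ins but stays near one in flat-topped controls, your original comparison probably missed current. Below one, suspect adaptation, rundown or damage. Call any unsaturated response a lower bound.

The evidence for this approach is narrow, so let your own ratios tell you the gain. Extra current would fit with functional extra rows, but would not show where the channels sit.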